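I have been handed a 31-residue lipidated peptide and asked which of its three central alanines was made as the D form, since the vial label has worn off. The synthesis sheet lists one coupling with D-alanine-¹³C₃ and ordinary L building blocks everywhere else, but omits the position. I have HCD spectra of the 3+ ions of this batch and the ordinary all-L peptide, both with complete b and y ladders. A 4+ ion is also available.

Inverting a residue leaves every fragment mass unchanged, so ordinarily its position has to be inferred from intensities. That is when I would worry about having only 3+ data. In a long peptide, that charge can give an excellent ladder and still miss the local y²⁺ gain that 4+ reveals for a central site.

But this D-alanine carries three carbon-13 atoms. Every fragment containing it is 3.010 Da heavier, whatever the precursor charge. I can read the position from masses, and my existing ladders are enough.

I will assign both spectra within 10 ppm and look for shifts of 3.010 in m/z for singly charged fragments and 1.505 for doubly charged ones. If the first shifted b ion is b(k), the label is at residue k. The y series should agree, with the shift beginning at y(32 − k). I will check that this position is one of the three alanines and report it, noting that the D configuration comes from the synthesis sheet. I have no reason to book another run.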